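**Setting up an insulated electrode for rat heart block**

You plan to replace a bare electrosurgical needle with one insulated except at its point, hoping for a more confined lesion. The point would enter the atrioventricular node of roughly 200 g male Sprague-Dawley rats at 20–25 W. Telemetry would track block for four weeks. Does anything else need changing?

**Risk:** The live point still lies within muscle. Needles used that way often stick and cause fatal bleeding in these rats, so don't count on shaft insulation for protection.

**Action:** Fit a rounded, polished 0.8 mm tip instead. Seat it on the surface above the node, away from the aortic wall, and coagulate for 5 seconds at 20 W. This usually yields four-week block.

**Verification:** Findings are mixed between labs, with needles working for some. Record bleeding deaths and persistent block in a small pilot, and alter tip or power if either disappoints.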